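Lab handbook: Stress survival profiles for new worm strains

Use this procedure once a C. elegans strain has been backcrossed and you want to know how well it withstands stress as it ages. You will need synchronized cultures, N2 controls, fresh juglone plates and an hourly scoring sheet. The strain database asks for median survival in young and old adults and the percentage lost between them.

1. Expose adult days 1, 3, 5, 8 and 12 together, because juglone survival can top out near day 3, with day 1 below even day 12.
2. Enter the most resistant age as the reference, since defaulting to day 1 can turn a loss into an apparent gain.
3. Compare other stressors, because early gains may be real defenses. Resistance can grow until about day 6 at 42°C and day 10 in severe peroxide.
4. Verify the ranking with new cohorts, as other labs' trends conflict.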